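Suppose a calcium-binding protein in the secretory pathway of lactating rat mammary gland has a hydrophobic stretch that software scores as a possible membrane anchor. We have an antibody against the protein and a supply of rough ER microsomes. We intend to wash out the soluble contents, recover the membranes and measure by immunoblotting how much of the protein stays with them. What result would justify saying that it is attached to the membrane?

Begin with what contributes to the band:

Pellet signal = membrane-bound protein + unreleased luminal protein + free aggregates.

The band demonstrates attachment only when the last two terms are negligible. Flotation deals with free aggregates, since membranes rise through dense sucrose and protein alone does not. That leaves:

Floating signal = membrane-bound protein + luminal protein travelling with membranes.

The customary argument assumes that carbonate at pH 11.2 eliminates the second term. In rat mammary microsomes it does not. Some luminal β-casein persists, even with saponin, DTT and 1 M KCl, and can float. A faint candidate band could therefore belong to either term. We need an extraction that clears the lumen, and a marker showing that it has done so. The procedure follows from those needs.

1. Empty the vesicles. At 4°C with protease inhibitors, incubate 100 µg of microsomal protein for 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. This matters most, because it leaves little or no detectable β-casein.
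2. Remove what was released. Spin for 1 hour at 110,000 g, keep the supernatant and wash the membranes in 10 mM HEPES pH 7.4.
3. Leave aggregates behind. Using sucrose in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA, bring the membranes to 60% in 2 ml. Overlay 2 ml of 40% and 0.5 ml of 10%, and spin for 15 hours at 35,000 g.
4. Test the luminal term. Blot the supernatant, 1 ml fractions and pellet alongside unpermeabilised microsomes. Calnexin must float, and both β-casein and protein disulfide isomerase must be released.

The top three fractions contain the membranes, but the third overlaps the load. Accept attachment, consistent with the predicted anchor, if the controls pass and the candidate is enriched there over the lower fractions.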